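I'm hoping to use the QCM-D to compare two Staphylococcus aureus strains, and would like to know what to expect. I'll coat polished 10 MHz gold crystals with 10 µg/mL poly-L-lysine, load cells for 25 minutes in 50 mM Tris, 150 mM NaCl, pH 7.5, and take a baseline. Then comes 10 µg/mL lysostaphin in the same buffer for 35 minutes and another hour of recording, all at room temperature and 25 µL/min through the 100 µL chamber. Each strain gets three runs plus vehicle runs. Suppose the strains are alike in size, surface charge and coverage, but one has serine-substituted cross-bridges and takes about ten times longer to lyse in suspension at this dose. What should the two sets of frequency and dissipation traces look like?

Your chamber exchanges about every four minutes, so allow roughly ten minutes for the enzyme to approach full strength. That blurs a fast response, but should not hide a tenfold difference.

Flow could detach cells and mimic lysis, but it would have to remove many of them, selectively during treatment. The flow is gentle, the buffer is unchanged and the strains have similar charge, so expect only slight drift, which your vehicle runs will show.

Frequency needs more care. The crystal senses only about 0.2 µm into the liquid, and whole bacteria behave as elastically attached particles, so the shift need not track their mass or even have the usual sign.

For the susceptible strain, expect dissipation to fall substantially over minutes to tens of minutes, possibly after a brief rise as the walls soften. Frequency will probably move back towards its cell-free value, less cleanly, and debris will leave both signals with an offset. The serine-substituted strain should stay much closer to vehicle, with a later, shallower change that is probably incomplete when dosing ends. Bound enzyme may sustain some change during the rinse. Compare vehicle-corrected dissipation slopes or times to a fixed change, expecting the same ranking as in suspension, though not necessarily a tenfold ratio.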